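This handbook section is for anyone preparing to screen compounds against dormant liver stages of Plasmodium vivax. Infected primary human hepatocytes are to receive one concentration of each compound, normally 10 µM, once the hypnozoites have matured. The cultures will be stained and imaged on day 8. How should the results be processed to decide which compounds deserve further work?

1. Compare host nuclei in each well with the vehicle controls before looking at parasites. Hypnozoite counts often rebound at doses that harm hepatocytes, so ranking on parasites alone can discard an active compound.
2. Where nuclei are intact, score normally and confirm the hits. Negatives from these wells usually stay negative in a day-8 dose response.
3. Where nuclei are down by about 20% or more, mark the compound unresolved, whatever the parasite count. Host damage can either conceal activity or imitate it.
4. Retest all unresolved compounds in duplicate, using twelve doses in threefold steps from 50 µM downward. This precaution may yield few hits, but it reaches the concentrations at which activity can be judged.
5. Determine the dose causing 20% nuclei loss. Exclude points with both toxicity and rebound from the sigmoid fit, because they distort it, and leave them plotted for others to inspect.
6. Advance compounds that inhibit reproducibly, even partly, at doses with no nuclei loss, since even a 15–20% loss can produce a false hit.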